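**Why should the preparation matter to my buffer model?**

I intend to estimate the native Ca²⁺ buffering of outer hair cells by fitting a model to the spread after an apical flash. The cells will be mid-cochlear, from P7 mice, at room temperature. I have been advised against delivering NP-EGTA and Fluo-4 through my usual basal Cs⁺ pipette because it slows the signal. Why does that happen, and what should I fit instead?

The cause is unsettled, but the effect is large. Whole-cell loading makes apex-to-base spread in these cells about three times slower than it is in intact, AM-loaded cells, and the responses are much smaller.

A whole-cell pipette exchanges solutes with the cytosol, and buffers alter Ca²⁺ spread. One possibility is that fresh chelator leaving the pipette holds back an approaching signal. Another is that overall buffering or washout slows the spread, while basal stores create a real directional difference. Either way, your model would attribute an effect of loading to native buffers. Keeping the cell intact avoids pipette exchange under both explanations.

To collect data for the fit:

1. Make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO.
2. Immediately before loading, dilute them to 20 µM in DMEM containing 250 µM sulfinpyrazone.
3. Incubate the explant at 37°C for 40 min and give it three rinses in L-15.
4. Image straight away at 22–24°C, with 470/40 nm excitation and 525/50 nm emission. Reject swollen or blebbing cells, and use confocal imaging if background is troublesome.
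5. Deliver a 5–150 ms flash at 355 nm to an apical spot about 5 µm across.
6. Convert each pixel to ΔF/F₀, where F₀ is its preflash fluorescence. Map this against axial position and time, and take speed from the advance of the rising front.
7. Look for flat-topped responses. Large signals probably saturate Fluo-4, which could exaggerate speed, so reduce the flash until such responses are clearly smaller. If speed shifts, report it against amplitude.

AM loading leaves the intracellular cage and dye concentrations unknown, so do not enter the bath value of 20 µM for them. Fit the model to the intact-cell maps, treat those two concentrations as unknowns, and report the range of native buffering that fits.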